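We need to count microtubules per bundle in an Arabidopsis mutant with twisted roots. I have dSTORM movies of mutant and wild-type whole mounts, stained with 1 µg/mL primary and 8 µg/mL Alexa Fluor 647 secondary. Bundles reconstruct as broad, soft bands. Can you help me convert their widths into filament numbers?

That 8 µg/mL secondary is roughly a hundred times what intact roots may need. Defocused dye and overlapping blinks can smear bundles, making those widths unreliable for counting. Stain new roots with the same primary and 0.02, 0.04, 0.1 and 0.4 µg/mL secondary. Pick the best localization precision that retains continuous filaments, probably at 0.04-0.1 µg/mL. This has not worked uniformly across labs, so confirm that single microtubules measure 50-60 nm wide. Then count resolved peaks in both genotypes, treating counts as minimums because neighbors closer than about 70 nm may merge.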